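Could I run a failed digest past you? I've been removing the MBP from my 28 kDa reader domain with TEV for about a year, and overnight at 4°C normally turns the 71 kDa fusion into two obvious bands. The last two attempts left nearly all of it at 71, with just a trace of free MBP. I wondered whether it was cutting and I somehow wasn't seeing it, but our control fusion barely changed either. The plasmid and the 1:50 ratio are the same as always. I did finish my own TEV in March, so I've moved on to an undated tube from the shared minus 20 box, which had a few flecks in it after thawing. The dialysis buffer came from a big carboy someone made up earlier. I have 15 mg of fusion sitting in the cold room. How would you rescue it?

I would add fresh, trusted TEV, and your fusion should be fine. The undated tube is the main suspect because the control failed too, and the flecks suggest precipitated enzyme. The carboy comes second, as it may lack reductant or have been made incorrectly.

- Exchange a little fusion into fresh 50 mM Tris pH 8, 150 mM NaCl and 1 mM DTT. Add 0.5 mM EDTA unless your reader binds zinc, as PHD fingers do.
- Test old and new TEV in both buffers, using 20 µg of fusion and 1 µg of enzyme for two hours at room temperature, then run a gel. Failure that follows the tube means bad TEV, while failure that follows the buffer implicates the carboy.
- Spin the bulk to remove precipitate, dialyse into fresh buffer, and add 0.3 to 0.6 mg of working TEV overnight at 4°C. Material from the failed digests can go in too if it is still soluble.
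- If cutting is incomplete, add another dose and allow a second night. If only the control cuts, check your fusion for aggregation by size exclusion.

Should new TEV be more than a few days away, snap freeze the fusion with 10% glycerol. Keep your next TEV batch in dated, single-use aliquots at minus 80°C.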